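Efflux assays estimate how much cholesterol leaves cells by a particular transporter. Its share with human serum is a poor guide to its much smaller share with mouse serum, which possibly contains less of the preferred cholesterol acceptor.

Membrane simulations meet a similar difficulty. A box adequate for measuring stiffness in a simplified model can be too short for the joint ripples of an all-atom model's two layers. In each case, a local quantity is mistaken for a constant.

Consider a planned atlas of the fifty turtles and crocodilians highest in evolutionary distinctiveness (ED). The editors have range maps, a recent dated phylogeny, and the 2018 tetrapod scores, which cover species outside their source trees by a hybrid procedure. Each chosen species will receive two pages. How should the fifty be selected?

Accuracy, too, can be local, and a procedure validated on one population may falter on another. Randomly removed species, for which the hybrid is about right on average, are the human serum or simplified model. Truly missing species are the new setting. Possibly for that reason, many imputed turtle scores appear too high, and could win undeserved pages, while tree-derived scores hold up.

Avoid ranking both kinds together. Fix the recent topology, restrict missing species to their genera or families, and sample complete dated trees, for example with PASTIS and MrBayes. Choose the fifty by median fair-proportion ED. As laboratories differ over the hybrid's accuracy, check it by plotting old against new scores for each kind.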